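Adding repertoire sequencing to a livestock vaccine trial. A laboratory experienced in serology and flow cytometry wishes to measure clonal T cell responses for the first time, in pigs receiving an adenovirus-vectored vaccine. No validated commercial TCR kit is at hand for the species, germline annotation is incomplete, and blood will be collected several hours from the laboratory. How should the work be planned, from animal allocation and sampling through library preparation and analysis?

I would use bulk TCR-beta sequencing by 5' RACE with UMIs, supported by sorting antigen-responsive cells. RACE needs gene-specific primers only in the constant region, so incomplete V annotation matters less. Pilot the whole workflow on two or three pigs, including the transport delay.

Start with about six to eight pigs per group, refining that from pilot variability. Compare vaccine with an empty or irrelevant-insert adenovirus matched for production, dose, route and schedule, adding saline if affordable. Sequence the controls at every time point, because the vector preparation alone might shift bulk diversity as much as the vaccine does. Randomize within litters, balance sex and pens, and type for SLA, which shapes clonal responses. Bleed twice before vaccination to measure normal fluctuation, around days 14 and 28, and immediately before and seven days after any boost.

Collect 20 to 30 mL of heparinized blood as body weight allows, ship at room temperature, and isolate PBMCs within a consistent window, ideally eight hours. Lyse two to five million for RNA and freeze the rest. If transport is unreliable, add RNA stabilization tubes, though these cannot supply cells for sorting.

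Design nested primers against conserved porcine constant sequence, checked in your breed. Use a fixed RNA input of around 200 to 500 ng, unique dual indexes, and paired 300-base reads, starting at one to two million per sample. Keep each pig's time points together and mix groups across batches. Include blanks, a reference RNA and some duplicates, and physically separate work before and after PCR.

Analyze with MiXCR or IgBLAST using IMGT pig genes supplemented from the genome. Define clones by nucleotide CDR3 and J gene so uncertain V calls don't split them. Compare diversity at equal UMI depth, call expansions against baseline variation, and treat the pig as the replicate. Credit the insert only with changes beyond those in the vector controls. Similar diversity drops don't mean the vaccine failed, so also compare V/J usage and the summed frequency of the largest clones, which may separate the groups better.

Your flow experience will supply the specificity, since many expansions may target adenovirus. Stimulate separately with insert peptides, vector peptides and whole control vector, then sort by a validated activation marker or, failing that, proliferation dye dilution. Include CD4/CD8-alpha double-positive cells, which contain porcine memory helpers. If library development stalls, outsource that step and keep the sorting in house.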